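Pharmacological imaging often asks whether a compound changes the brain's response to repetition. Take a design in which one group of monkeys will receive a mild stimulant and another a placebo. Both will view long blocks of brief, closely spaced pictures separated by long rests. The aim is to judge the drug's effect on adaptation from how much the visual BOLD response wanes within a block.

Waning alone cannot settle this. When responses sum linearly, each picture's undershoot lowers the signal from those that follow, so groups with similar onsets can reach different plateaus without adapting. Drug and placebo groups may diverge this way too. Choose onset, plateau and post-block windows from the combined timecourse, and estimate each group difference with a confidence interval. If post-block responses differ, start by recomparing plateaus among animals matched on them. Withhold the adaptation claim unless onsets are similar and either post-block responses are too or the gap remains after matching.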